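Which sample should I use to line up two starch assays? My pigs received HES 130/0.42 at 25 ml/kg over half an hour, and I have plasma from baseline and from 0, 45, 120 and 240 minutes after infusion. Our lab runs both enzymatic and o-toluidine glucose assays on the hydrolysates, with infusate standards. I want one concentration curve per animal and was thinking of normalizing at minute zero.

Don't normalize at minute zero. By then the starch has undergone up to half an hour of cleavage and elimination, and most of its rise in hydroxyethyl substitution is over. The enzymatic assay misses substituted glucose, whereas o-toluidine detects it. You should therefore see o-toluidine about 15–30% higher at minute zero and at your later times. Scaling that gap away would erase a real change in the polymer.

Build each curve from o-toluidine alone, peak included.

To find out whether the assays agree on unchanged starch, add infusate to ice-cold baseline plasma and work it up at once. If they match there but diverge after infusion, that supports a change within the animal.

You can also follow substitution as DS = 1 − U/T, using unsubstituted glucose (U) and total glucose (T) before conversion to HES. Test the jump from infusate to minute zero separately from subsequent drift, which should be smaller. Treat my percentages as a rough guide, since the evidence is too narrow to make them a correction factor.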